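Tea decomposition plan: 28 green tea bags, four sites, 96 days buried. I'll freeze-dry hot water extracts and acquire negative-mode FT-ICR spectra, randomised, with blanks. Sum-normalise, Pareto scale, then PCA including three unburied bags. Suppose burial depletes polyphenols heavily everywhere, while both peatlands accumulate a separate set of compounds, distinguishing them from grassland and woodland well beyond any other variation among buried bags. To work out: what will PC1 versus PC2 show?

Let's draw two directions in compound space. One is polyphenol loss, which separates the three unburied bags from all 28 buried ones. The other is accumulation of the peatland compounds, which splits the buried bags. Because these involve different peaks, they are largely independent, although sum-normalisation couples them somewhat.

We might worry that the unburied bags will dominate and hide the site pattern. They can certainly claim one component, but being a single cluster, they use essentially one direction. To displace the peatland contrast from PC2, another source of variation would have to exceed it. We have supposed that nothing among the buried bags comes close, and three bags of the same starting tea are unlikely to scatter that widely.

Next we can ask which contrast comes first. With seven bags per site, the burial contrast carries a weight of 3 × 28/31, about 2.7, against 14 × 14/28, or 7, for the peatland split. Burial therefore wins if its separation is more than roughly 1.6 times larger after scaling. Heavy loss of tea's dominant ions makes that likely, especially as Pareto scaling leaves intense peaks extra weight. A closer contest would rotate or swap the axes while preserving the groups.

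So we expect three clusters. PC1 should separate unburied from buried tea, with polyphenol loadings pointing towards the unburied bags. PC2 should separate both peatlands from grassland and woodland, driven by the accumulated compounds, with the unburied bags probably at an intermediate score. The controls may compress the plot visually, but the peatland grouping should remain clear.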